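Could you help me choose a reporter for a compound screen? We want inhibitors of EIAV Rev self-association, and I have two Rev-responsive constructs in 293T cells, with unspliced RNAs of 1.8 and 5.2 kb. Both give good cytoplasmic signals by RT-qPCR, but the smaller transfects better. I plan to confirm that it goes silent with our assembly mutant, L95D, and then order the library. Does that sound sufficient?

Hold the order, because that check could approve a reporter blind to your inhibitors. L95D also loses nuclear localization, so it silences even RNAs that barely need multimerization.

Retest both constructs against wild type using L95D with an SV40 nuclear localization signal on its C-terminus, or the milder E109K, which localizes normally. The fusion is somewhat weak on everything, so discount modest drops. Screen with the reporter that falls clearly further than a short Rev-dependent control. That will probably be the 5.2 kb one, since longer transcripts tend to need multimerization more. Requalify it if you ever trim it.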